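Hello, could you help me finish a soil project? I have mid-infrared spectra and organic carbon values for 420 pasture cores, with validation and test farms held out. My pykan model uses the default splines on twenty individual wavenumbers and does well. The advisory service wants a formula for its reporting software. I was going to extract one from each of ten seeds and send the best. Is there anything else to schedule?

Yes, schedule reruns of the same seeds. Extraction can turn a perfectly repeatable network into a good formula on one run and rubbish on the next, so one attempt per seed confuses that luck with seed differences.

1. Always forward the entire calibration set through the pruned model just before extracting, then jointly refit constants for around 200 steps without the sparsity penalty.

2. Repeat your favourite seed, your worst and another about six times apiece, in the same and new processes. Check that the networks match, and write every formula to disk.

3. On validation farms, log length, both accuracies and fidelity, which is the formula's R² with network predictions treated as truth. Discard and count those below about 0.5. That is only a rough, lightly tested screen, so compare carbon errors too.

4. Individual wavenumbers can convert poorly, so also cross-validate Chebyshev, power and Gaussian radial edges, which are formulas already. Seed first, rescale training ranges to [−1, 1], and clip and flag overshoots.

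5. Pick before testing. Send the saved coefficients, seed and test score, with median, range and failures within seeds and, separately, across them.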